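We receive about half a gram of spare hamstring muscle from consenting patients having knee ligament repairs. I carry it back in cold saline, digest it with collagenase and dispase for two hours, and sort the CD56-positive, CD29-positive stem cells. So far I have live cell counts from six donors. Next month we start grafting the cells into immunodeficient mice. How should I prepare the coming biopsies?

Block p38 and JNK from collection through sorting, using 10 µM SB202190 plus 2.5 µM SP600125, with one-tenth strength for transport and washes. Digestion itself activates these stress kinases, which reduces survival and engraftment even without culture. Cut your two hours to about 40 minutes. At 20 minutes, move the released cells into ice-cold buffer with both inhibitors, and give the fragments fresh enzymes with inhibitors. The human evidence is weaker than the mouse evidence, so split a biopsy and compare viability and yield per gram against DMSO alone.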